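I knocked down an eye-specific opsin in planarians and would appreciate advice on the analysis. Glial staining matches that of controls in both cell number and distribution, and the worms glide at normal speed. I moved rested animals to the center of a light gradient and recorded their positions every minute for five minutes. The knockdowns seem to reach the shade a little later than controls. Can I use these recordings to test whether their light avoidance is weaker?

Compare the two groups' positions directly in your existing recordings, accounting for batch and repeated measurements and keeping worms that never reach the shade. Also test each group against the midpoint with Bonferroni-corrected one-sample t-tests, omitting time zero.

Rested assays can understate a defect when glia are depleted, which is why such worms are retested after about 20 minutes of shaking under direct light. Your animals have their glia, and your target acts in light detection itself. The ordinary assay suits that question, so report the difference with its confidence interval.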